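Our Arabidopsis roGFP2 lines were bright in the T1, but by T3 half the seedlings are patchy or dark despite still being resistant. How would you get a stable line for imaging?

This looks like transgene silencing, which can shut down the sensor while sparing the resistance marker. I would retransform with roGFP2 under the UBQ10 promoter, ideally in a vector without 35S, since strong expression and multicopy insertions encourage silencing.

Take 20 to 30 T1 plants, favouring moderate, even fluorescence. Keep lines segregating 3:1 in the T2, check copy number by qPCR because one locus can contain repeats, and choose two or three homozygous lines that stay uniform through T4. Bulk their seed early.

If silencing persists, transform rdr6 or sgs3 mutants, which largely prevent post-transcriptional silencing, provided their altered development and small RNA biology suit your experiment.

Meanwhile, resow your T2 seed and image uniformly fluorescent seedlings. Screen true leaves too, as silencing often appears with age.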